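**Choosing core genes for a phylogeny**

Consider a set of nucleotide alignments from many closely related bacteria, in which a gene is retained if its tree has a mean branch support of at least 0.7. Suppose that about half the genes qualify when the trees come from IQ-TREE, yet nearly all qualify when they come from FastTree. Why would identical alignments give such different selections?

The programs compute support differently, and FastTree's averages can be much higher, as in core genes of Stenotrophomonas and its relatives. A borrowed cutoff then filters very little. Why the values are higher remains uncertain. FastTree's simpler model may overstate support, or identical sequences and near-zero branches may be handled differently. More thorough searches leave the gap in place.

Select genes using IQ-TREE with ModelFinder, `-fast` and SH-aLRT, and check the proportion retained. Substitute FastTree only after scoring 30–50 of your genes with both programs and confirming that their choices agree.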